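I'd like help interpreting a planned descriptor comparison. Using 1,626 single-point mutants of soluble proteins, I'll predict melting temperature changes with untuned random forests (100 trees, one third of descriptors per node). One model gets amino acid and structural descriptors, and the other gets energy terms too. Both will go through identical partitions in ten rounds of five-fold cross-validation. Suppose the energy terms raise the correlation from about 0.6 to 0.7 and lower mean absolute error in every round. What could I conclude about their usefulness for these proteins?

Each processing step can be checked for what it does besides its intended job. Five-fold splitting provides test data, but also limits training to about 1,300 mutants. Ten-fold splitting would raise that to about 1,460, probably improving both models slightly. To erase a correlation gap of 0.1, those extra examples would have to help the simpler model far more than the other, which is implausible.

Partitioning by mutant also places the same proteins, and sometimes the same positions, in both training and test sets. The forests can therefore learn protein or site tendencies, and energy terms could partly serve as identifiers. This can substantially flatter performance on unfamiliar proteins. However, the structural descriptors already offer such clues, and the question concerns these same proteins, so the overlap limits the scope without undoing the comparison.

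Adding descriptors also increases the number tried at each node. The fraction stays at one third, though, and forests are usually insensitive to modest changes in this setting. Neither that nor the randomness of 100 trees is likely to yield a consistent gain this large.

The supported conclusion is that the energy terms usefully improve random forest prediction of melting temperature changes for mutants like these in these proteins, with squared correlation rising from about 0.36 to 0.49 and lower absolute error. Agreement across ten rounds shows robustness to partitioning, although the rounds are not independent datasets. Extending the claim to new proteins would require holding out whole proteins or families.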